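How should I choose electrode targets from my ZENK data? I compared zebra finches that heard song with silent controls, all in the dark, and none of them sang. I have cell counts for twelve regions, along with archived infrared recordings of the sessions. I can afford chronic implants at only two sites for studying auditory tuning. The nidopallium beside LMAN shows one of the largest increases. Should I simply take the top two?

Ranking by playback minus silence is customary, but it could put your electrodes in a movement area. Finches hop to song even in darkness, and hopping induces ZENK beside LMAN. Have someone blind to treatment and expression count movements in your recordings. Set a cutoff from resting controls, apply it to both groups, and rank again using only awake, still birds. You might lose half your listeners or more, though that figure is poorly established. If too few remain, divide the number you still need by your observed retention fraction and run that many before implanting.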